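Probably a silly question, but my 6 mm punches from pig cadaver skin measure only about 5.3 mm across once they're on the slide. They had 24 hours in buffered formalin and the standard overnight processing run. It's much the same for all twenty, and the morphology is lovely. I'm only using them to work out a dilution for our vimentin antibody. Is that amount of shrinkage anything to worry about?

No, that is entirely normal. Going from 6 mm to 5.3 mm is about 12% shrinkage, which is what you would expect from skin recoiling after punching and then contracting a little during processing. It will not affect your vimentin titration, so go ahead.

Run a twofold series around the datasheet dilution on serial sections, with one slide lacking primary. Choose the most dilute condition that gives crisp dermal fibroblasts and endothelium with negative keratinocytes. Scattered positive cells in the epidermis are expected, as Langerhans cells and melanocytes also express vimentin.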